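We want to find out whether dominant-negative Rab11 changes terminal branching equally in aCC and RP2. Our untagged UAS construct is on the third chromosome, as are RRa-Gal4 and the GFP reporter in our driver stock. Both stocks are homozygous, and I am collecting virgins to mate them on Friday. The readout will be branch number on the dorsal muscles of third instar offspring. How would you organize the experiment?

Make a recombinant first. Friday's offspring would be heterozygous for the driver, so expect only aCC's muscle 1 terminals to be visible. Seeing RP2 on muscles 2, 9 and 10 this late generally takes two copies.

Let your construct recombine onto the driver-GFP chromosome in the daughters, balance the recombinants over TM6B, and verify all three transgenes. Mate these to your homozygous driver stock and dissect non-Tubby larvae, giving controls two driver-GFP copies too.

Because reports of this pattern are mixed, check with a GFP/HRP pilot that both neurons appear before counting branches.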